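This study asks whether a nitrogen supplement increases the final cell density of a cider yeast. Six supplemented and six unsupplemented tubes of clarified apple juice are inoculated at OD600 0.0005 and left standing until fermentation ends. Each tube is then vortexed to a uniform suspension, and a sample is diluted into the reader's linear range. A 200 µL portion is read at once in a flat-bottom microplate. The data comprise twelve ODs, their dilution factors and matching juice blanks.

Thin inocula make OD unreliable when yeast are measured where they settled and grew, because scattered microcolonies lie unevenly under the beam. Here every culture is fully resuspended before measurement, so its arrangement during growth cannot affect the optics. No heavier inoculum is required, and the standard analysis will be used.

We will subtract the matching blank, multiply by the dilution factor and compare the groups with Welch's t-test, treating each tube as one replicate. We will report the mean difference with its 95% confidence interval.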